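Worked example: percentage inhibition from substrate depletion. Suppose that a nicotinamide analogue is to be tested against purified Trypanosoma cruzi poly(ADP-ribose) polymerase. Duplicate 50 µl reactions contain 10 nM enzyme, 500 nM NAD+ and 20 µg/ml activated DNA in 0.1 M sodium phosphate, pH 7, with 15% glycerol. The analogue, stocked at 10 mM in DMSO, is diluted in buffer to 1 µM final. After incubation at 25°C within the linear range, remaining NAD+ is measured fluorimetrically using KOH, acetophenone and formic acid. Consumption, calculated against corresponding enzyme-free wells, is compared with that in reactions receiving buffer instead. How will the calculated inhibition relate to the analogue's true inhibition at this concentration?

Your number depends on what happens to the NAD+, so let's follow it. Each well starts with 25 pmol, which is stable at pH 7 and 25°C over an ordinary incubation. The enzyme cleaves it to nicotinamide and ADP-ribose, which is mostly built into polymer but sometimes released by hydrolysis. Both routes count as enzyme activity. The surviving NAD+ reacts with acetophenone in alkali and yields the fluorophore in formic acid. That chemistry requires the quaternary pyridinium ring, so neither free nicotinamide nor polymer is counted as remaining substrate.

Could the analogue be counted instead? An ordinary nicotinamide analogue lacks that quaternary nitrogen too. Even if it fluoresced or reacted, it would add the same signal to its corresponding enzyme-free well and drop out on subtraction. Quenching would not subtract out, but 1 µM compound absorbs far too little light to matter. Enzymatic exchange of the analogue onto ADP-ribose could regenerate a pyridinium, but is unlikely to compete appreciably at this concentration.

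The other concern is DMSO, which can affect PARP activity and is absent from your buffer control. Going from 10 mM to 1 µM is a 10,000-fold dilution, leaving 0.01%, or about 1.4 mM. Solvent effects generally become appreciable at tenths of a percent or more. Even if 1% DMSO halved activity, simple inhibition would predict only about a 1% loss here.

The calculated inhibition should therefore match the analogue's true inhibition at 1 µM under these conditions, within assay error. In the linear range, consumption is proportional to rate, so you can use 100 × (1 − consumption with analogue ÷ consumption with buffer) without correction.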